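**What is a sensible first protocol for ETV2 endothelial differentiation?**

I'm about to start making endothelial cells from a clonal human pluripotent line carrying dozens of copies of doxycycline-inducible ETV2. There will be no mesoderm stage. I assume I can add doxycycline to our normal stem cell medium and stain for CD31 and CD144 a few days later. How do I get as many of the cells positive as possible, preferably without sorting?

Pay most attention to the medium you put the doxycycline in. It is tempting to think that forced ETV2 works equally well in anything, but in high-copy clones induced straight from pluripotency, unsupplemented DMEM/F12 gives purer cultures than richer media. Think of upwards of 90% endothelial cells, with mTeSR somewhat behind and LaSR nearer a third.

Even adding insulin to DMEM/F12 costs purity. It may be only part of the explanation, since mTeSR contains insulin and does reasonably well.

Here is the procedure.

1. Plate on Matrigel at 100,000–300,000 cells/cm² so that the sheet is almost closed a day later.
2. Change to DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days. You will lose cells, which is normal.
3. On day 3, transfer to collagen IV in hECSR (human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2). It gives more cells and slightly better purity than EGM2.
4. Expand the culture, allowing for growth to slow after about three doublings. Budget for around 20 endothelial cells per starting stem cell by day 15.

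Experience with these media is mixed across labs, so test your line before scaling up. Using the same near-confluent density throughout, induce in plain DMEM/F12, DMEM/F12 with insulin, and your normal medium. On day 3, measure both the percentage of CD31+CD144+ cells and their number per cell plated.

You need both figures because it remains unclear whether plain medium converts more cells or starves out those that fail to convert. Rich medium followed by sorting might deliver more endothelial cells overall.

Since you would rather not sort, omit insulin if it hurts purity, and adopt plain DMEM/F12 if it gives cleaner cultures at a workable yield. Failing that, keep your normal medium.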